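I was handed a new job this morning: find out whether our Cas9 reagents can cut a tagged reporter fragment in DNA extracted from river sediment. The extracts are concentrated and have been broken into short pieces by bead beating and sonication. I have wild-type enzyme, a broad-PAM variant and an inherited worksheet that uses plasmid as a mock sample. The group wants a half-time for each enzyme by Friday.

These curves arise as Cas9 samples surrounding DNA on its way to the target, so their shape depends on what that DNA is. Brief distractions slow the rise, while lasting sequestration could lower the plateau. My extracts have diverse sequences and many broken ends, and matching their mass with plasmid reproduces neither.

Sheared genomic DNA can shrink wild-type yield severalfold with little further change in the fast rate, and can flatten a broad-PAM curve completely. A half-time measured against the final point could therefore make a mostly failed reaction look healthy. I don't know how far this applies to sediment, so I need to test it.

I'll dilute extract and plasmid independently to 0.6, 0.2, 0.05 and 0.01 mg/mL, with a competitor-free control. Reporter goes in before enzyme, and sampling will span seconds to two hours. I'll fit the fraction of all reporter cleaved with exponentials whose heights are free. If the variant shows nothing, I'll note the detection limit and dilute further. Friday's table will pair every rate with its amplitude, DNA source and dose.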